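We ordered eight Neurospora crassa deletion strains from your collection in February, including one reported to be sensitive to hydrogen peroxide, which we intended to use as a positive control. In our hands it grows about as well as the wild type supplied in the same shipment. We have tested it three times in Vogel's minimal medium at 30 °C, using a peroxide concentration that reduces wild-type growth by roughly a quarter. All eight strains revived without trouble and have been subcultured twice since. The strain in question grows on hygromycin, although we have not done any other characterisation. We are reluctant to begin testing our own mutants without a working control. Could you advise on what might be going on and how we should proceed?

The first thing to rule out is that the strain still carries the wild-type gene. Hygromycin resistance only shows that some nuclei contain a cassette. Run PCRs for the deleted coding region and a locus-specific cassette junction, using your earliest stock with wild type alongside.

- If both amplify, you have a heterokaryon or mixed culture. Streak conidia on sorbose medium with 200 µg/ml hygromycin for three single-colony rounds and retest, or cross to wild type and select resistant ascospore progeny.
- If only the coding region amplifies, suspect a strain mix-up. Send us the strain number and gel image so we can investigate and discuss replacement.
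- If only the junction amplifies, the deletion is sound and the assay is probably too mild or measures the wrong stage. Some mutants are sensitive as conidia but not as hyphae, so match the original report. If you have only tested in liquid, also compare colony extension on agar. Absorbance can miss sensitivity to some inhibitors, though this may not apply to peroxide.

Meanwhile, try 0.5, 1, 2 and 4 times your present dose, comparing each strain with its own untreated control. Use fresh peroxide, added just before use and after any agar has cooled to about 50 °C. Keep conidial age and numbers equal, since heavy inocula destroy peroxide quickly.

If the verified strain still matches wild type, try another published sensitive mutant, such as cat-3. You can start preliminary tests on your mutants now, using the wild-type dose response to show that the treatment works.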